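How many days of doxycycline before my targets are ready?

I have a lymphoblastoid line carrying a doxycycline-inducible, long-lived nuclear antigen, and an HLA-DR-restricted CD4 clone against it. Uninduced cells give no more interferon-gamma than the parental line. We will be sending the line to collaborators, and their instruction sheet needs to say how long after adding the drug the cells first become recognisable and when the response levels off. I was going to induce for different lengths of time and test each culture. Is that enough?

Yes, that is the right experiment.

Induction misleads when it is used to estimate how quickly cells that already present an epitope replace it. Class II draws slowly on accumulated protein, so building up that protein adds a lag that established cells do not have. For that question, you would strip presenting cells at pH 3.1 for 20 minutes on ice and watch them recover. Your instruction sheet, however, needs the time from adding the drug. The lag is part of what your collaborators will have to wait for, so it belongs in your measurement.

1. Stagger the start of induction so that all cultures finish together. Cover 12 hours, then 1, 2, 3, 5, 7, 10 and 14 days. For a stable nuclear antigen, allow roughly two days for the first signal and a week or more for a plateau.
2. Use the drug concentration that you will recommend, replenish it regularly, and keep cell densities similar. Carry uninduced and parental cells alongside.
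3. Blot a portion of each culture for the antigen, so that you can tell failed induction from slow presentation.
4. Fix the targets in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. Otherwise presentation will continue to rise in the assay plate.
5. Start with 100,000 targets and 2,000 T cells per well, and measure interferon-gamma at 18 hours. Run a peptide titration to make sure that any plateau is not simply the clone's maximum output.
6. Subtract the parental background and plot the response against induction time. Record the first point reproducibly above uninduced cells and the point after which the response stops climbing.

Repeat with an independent culture, then put both times on the sheet, labelled as time after doxycycline addition.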